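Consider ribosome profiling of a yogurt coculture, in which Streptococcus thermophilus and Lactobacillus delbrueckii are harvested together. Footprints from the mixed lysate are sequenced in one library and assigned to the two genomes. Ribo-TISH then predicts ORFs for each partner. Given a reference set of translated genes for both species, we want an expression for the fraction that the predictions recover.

Bacterial footprints, pooled or not, mark frame weakly, which may help explain why Ribo-TISH often reports nested fragments. Every in-frame internal start leads to the gene's own stop, so stop agreement cannot establish length.

Let a gene have length G, a same-strand prediction length P, and their overlap length O. Rejecting fragments requires a large O/G, and rejecting overlong calls requires a large O/P. Hence a match needs O/max(G, P) ≥ t.

Define S(t) as the fraction of reference genes with a match. Report S(0.7) by convention, alongside S(0.01) and S(0.9). Short fragments pass only the loosest test, so a steep fall flags possible truncation.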